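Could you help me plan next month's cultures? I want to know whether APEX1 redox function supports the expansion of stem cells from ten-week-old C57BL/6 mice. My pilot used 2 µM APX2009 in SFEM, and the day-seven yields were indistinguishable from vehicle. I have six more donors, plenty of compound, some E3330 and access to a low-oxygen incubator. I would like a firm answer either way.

The natural next move is dose escalation, but I would not spend your mice on it. Cells in albumin-containing SFEM differentiate fast and make inflammatory cytokines, possibly replacing the basal interferon signaling that APEX1 supports. Higher doses can stay negative there, while your present dose may roughly halve the yield in polyvinyl alcohol (PVA) medium. Comparing the media is your priority.

1. Distribute each mouse's Lin−cKit+ cells across vehicle and drug in both SFEM and PVA medium. For the latter, supplement F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
2. Start at 100,000 cells/ml on fibronectin under 5% oxygen. Change two-thirds of the volume every two to three days, replenishing the drug.
3. Titrate around 2 µM in PVA for the lowest active dose, and confirm with 5 µM E3330. Add an APEX1 nuclease inhibitor to show that both cultures can register a defect.
4. Measure lineage-positive cells and secreted CCL5, IL-1β and IFN-β to establish that your PVA cultures are less inflammatory.
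5. Record absolute Lin−Sca-1+cKit+CD150+CD48− numbers on days 3 and 7, because frequency can conceal a loss.
6. Work out R = drug/vehicle per mouse and medium, then run a paired test on log R. Lower values in PVA mean stronger inhibition there.
7. Add 160 ng/ml IFN-γ to extra vehicle and drug wells in PVA. Normalize each to its counterpart without IFN-γ and look for a gain specific to drug-treated cells. Also gate on EPCR+CD34−, since interferon raises Sca-1. Expect partial rescue at best.
8. Assay interferon-response genes in both media. If they fall only in PVA, measure free drug or target engagement, as albumin could be reducing exposure.

The cytokine explanation is less certain than the medium effect itself. Name the medium in your conclusion, and transplant before claiming a change in repopulating ability.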